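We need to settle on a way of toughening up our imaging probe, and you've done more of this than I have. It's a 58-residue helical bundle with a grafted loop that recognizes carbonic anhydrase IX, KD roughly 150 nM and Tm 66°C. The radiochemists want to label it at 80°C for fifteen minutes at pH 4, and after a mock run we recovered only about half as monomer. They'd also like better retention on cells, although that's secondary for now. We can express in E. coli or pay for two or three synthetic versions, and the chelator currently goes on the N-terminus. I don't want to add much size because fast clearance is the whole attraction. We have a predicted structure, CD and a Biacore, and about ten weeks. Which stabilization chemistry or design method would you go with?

I'd redesign the scaffold with ProteinMPNN and add one interhelical disulfide, all in E. coli. Neither adds size, and disulfides generally tolerate brief heating at pH 4. Aim for a Tm above 90°C in labeling buffer, but select on monomer and binding recovered after heating, since clean refolding is just as useful.

First, spend two days running SEC and intact mass on a mock reaction. Aggregation is likeliest, but if you see cleavage, replace the susceptible aspartate, especially one preceding proline. Also try lower protein concentration and salt, and keep the pI well above or below 4.

Fix the loop and its supporting residues, filter designs by structure prediction, and order about twelve, with and without disulfides. Spread the disulfides around: clamp the helices beside the loop, join the far ends of the two helices carrying it, and tie the loop region to any remaining helix. Any of these may also improve affinity and retention, even the distant one, because stiff helices can reposition the loop. The best site is hard to predict, so compare KD and off-rate for every variant with its parent.

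Express in the periplasm or SHuffle cells and confirm oxidation. Allow five weeks for design and production, two for mock labeling and Biacore, and three for conjugation and real labeling. Keep lysines to a minimum if you couple through the N-terminal amine.

Save synthesis for a thioether-bridged version, which is better if labeling involves a reductant or the disulfide scrambles, and decide by week five. Ask the radiochemists now about the chelator, too. For gallium-68 or copper-64, NOTA or NODAGA labels at or near room temperature and could remove the problem.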